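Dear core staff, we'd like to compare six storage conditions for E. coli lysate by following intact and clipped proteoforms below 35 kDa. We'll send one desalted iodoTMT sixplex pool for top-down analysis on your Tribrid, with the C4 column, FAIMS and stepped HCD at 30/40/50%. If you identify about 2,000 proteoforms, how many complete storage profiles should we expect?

Thank you for the details. Your request has a single spectrum both naming each molecule and measuring it. Such an arrangement delivers less than it seems to whenever the two purposes call for different conditions, since names keep accumulating without measurements. In your case, many clipped forms would be listed with no way to tell which storage condition favored them.

Only about 800 of the 2,000 are likely to contain a cysteine and carry a tag. Of those, expect roughly 200 complete profiles, however good their ratios look, because energies suited to sequencing intact proteoforms are too gentle for efficient reporter release.

We suggest pairing a 25% CID identification scan with an 80% HCD reporter scan. Identifications should drop to around 1,400, including some 560 with cysteine. At about 60% completeness, that gives around 340 profiles, approaching double. Please let us use the paired method, and plan around that number until a first injection refines it.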